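A host-range screen is meant to tell you which bacteria a phage, a bacterial virus, can kill. You watch infected and uninfected cultures grow cloudy, and conventionally stop when the uninfected one levels off. But certain phages destroy their cultures later than that. Follow them for twenty-four hours and apparently useless phages prove effective.

Notice that the short screen was measuring speed, while its user believed it was measuring ability. Let's take that thought into a chemistry lab.

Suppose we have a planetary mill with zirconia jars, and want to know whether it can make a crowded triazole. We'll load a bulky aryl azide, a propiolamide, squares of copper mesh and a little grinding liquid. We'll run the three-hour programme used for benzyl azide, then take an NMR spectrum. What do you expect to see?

Look at where the programme came from. An easy case set the clock, and anything slower will be caught partway, however far it might eventually go. Benzyl azide is our fast phage, and the bulky azide our late killer. So I'd expect plenty of starting material, and a temptation to blame the equipment.

For the phage, waiting is enough. Here we may also be able to hurry things along. In a shaking mill, sodium ascorbate can give about three times the early yield from a bulky pair on mesh. Yes, a reductant helps copper metal, perhaps by acting on its surface oxides. Eight hours with it does much better still.

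That rests on few substrates, and planetary mills grind differently, so we must check. After confirming the azide's heat and impact stability, load matched jars with zero and one equivalent of ascorbate. Measure conversion at three, six and eight hours, and keep milling if it is still increasing.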